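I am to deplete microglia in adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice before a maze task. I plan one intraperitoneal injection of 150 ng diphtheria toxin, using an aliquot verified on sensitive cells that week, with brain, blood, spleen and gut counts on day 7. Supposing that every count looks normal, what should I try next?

Inactive toxin is the obvious worry, but the potency check covers that. My concern is letting brain markers decide what dies everywhere, since unsurveyed organs may hold other cells that share them. Cytometrists meet this when they exclude CD14-positive cells to remove monocytes and, in liver, discard real T cells too.

If I simply escalate, I could call a mixed depletion specific. Adult lung interstitial macrophages express both my drivers, and go at roughly a tenth of the dose known to reduce microglia. After 50 ng they are depleted within a day and restored by day 7.

So I'll choose organs from body-wide expression data, lung included, and run 0, 50, 150 and 500 ng with toxin-treated receptor-negative littermates. I'll harvest on days 1, 3 and 7, counting interstitial macrophages separately, and go higher only if microglial loss remains insufficient.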